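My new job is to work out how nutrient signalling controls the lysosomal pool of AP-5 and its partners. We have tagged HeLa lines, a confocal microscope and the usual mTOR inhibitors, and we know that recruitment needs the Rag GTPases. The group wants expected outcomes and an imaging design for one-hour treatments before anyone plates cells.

My first thought is that the Rags act upstream, so blocking the kinase should do nothing. But the inhibited kinase is still a bulky Rag partner, and I need to track where it sits.

Fed cells have active kinase, Rags in their nutrient-replete state and lysosomal mTORC1. Starvation lowers activity, switches the Rags and releases mTORC1. Drugs lower activity, presumably leave the Rags in their fed state, and trap mTORC1. So I predict that starvation raises recruitment, while inhibitors strip away even the basal puncta.

I will compare vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin, co-staining mTOR and LAMP1 to verify those locations. Seeing a loss requires a visible baseline, so I will amplify the tag and define the floor with an hour of 100 nM wortmannin, since the complex needs PI3P. My score will be mean puncta per cell over the same replicate's vehicle mean, with one threshold and no empty cells discarded.

I must call competition a hypothesis, because GDP-locked RagC recruits both complexes together. If it is right, depleting RAPTOR should protect the puncta from the drugs.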